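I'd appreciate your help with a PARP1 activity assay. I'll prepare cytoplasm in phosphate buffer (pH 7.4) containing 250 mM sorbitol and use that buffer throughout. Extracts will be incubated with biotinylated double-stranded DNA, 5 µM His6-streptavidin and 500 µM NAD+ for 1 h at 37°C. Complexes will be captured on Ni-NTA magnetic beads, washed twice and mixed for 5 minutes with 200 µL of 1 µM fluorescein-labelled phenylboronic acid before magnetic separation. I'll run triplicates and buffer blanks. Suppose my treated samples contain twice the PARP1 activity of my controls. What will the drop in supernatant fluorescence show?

Let's trace the intended signal. PARP1 binds the DNA and builds poly(ADP-ribose), the beads collect the complexes, and the polymer's ribose diols bind the boronic acid. More polymer should then leave less fluorescence in the supernatant.

Now we ask what other diols the dye meets. Soluble sugars and unused NAD+ from the reaction should mostly wash away, and retained glycoproteins would be a comparatively small background. But we are using the same buffer throughout, so the dye is sitting in 250 mM sorbitol, a particularly good boronic acid ligand. Washing simply replenishes it.

We can size that up. With a rough association constant of a few hundred per molar at pH 7.4, sorbitol will occupy about 99% of the dye. Our 200 µL contains 50 µmol of sorbitol against 0.2 nmol of dye. Even if a 100 µL reaction converted all its NAD+ into captured polymer, we would have only 50 nmol of ADP-ribose, a thousandfold less than the sorbitol, and its diols bind more weakly. The sorbitol-bound dye remains fluorescent and stays in solution when we apply the magnet. Buffer blanks can subtract background, but cannot restore the lost binding.

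We should therefore see little or no PARP1-dependent drop, with treated and control samples both near the bead blank despite the twofold activity difference. Any small drop would mostly reflect nonspecific adsorption or handling.

To fix it, we should do the washes and dye binding in polyol-free buffer, also avoiding sucrose, glycerol and Tris, ideally near pH 8 to 8.5. Because binding to ribose is modest even then, we need to establish a proportional response using purified PARP1, with no-NAD+ and olaparib controls. If that response is too weak, anti-PAR detection on the beads is the better readout.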